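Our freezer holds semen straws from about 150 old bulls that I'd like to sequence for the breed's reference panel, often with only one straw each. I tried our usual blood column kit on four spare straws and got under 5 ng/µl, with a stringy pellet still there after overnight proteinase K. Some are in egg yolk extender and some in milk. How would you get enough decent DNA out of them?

Add DTT to the lysis. Sperm chromatin is held together by disulphide bonds between protamines, which a blood kit doesn't break, so your DNA is probably still in that stringy pellet. Try this on spare straws first:

- Empty the straw, rinse it out with PBS, and wash the cells two or three times in 1 ml PBS, spinning at about 3,000 g for five minutes. This works for both extenders, but repeat if the supernatant stays cloudy.
- Resuspend fully in about 300 µl of tissue lysis buffer containing SDS, with fresh DTT at 50 to 80 mM and proteinase K at about 1 mg/ml.
- Incubate at 56 °C for two hours to overnight with gentle mixing. If material remains, add more DTT and enzyme before continuing.
- Scale up the binding buffer and ethanol to match, load the column, and elute twice with 50 µl of warm buffer.

A conventional straw should give several micrograms, ample for short reads, although sexed straws contain far fewer sperm. Measure by fluorescence and check fragment size.

If columns clog or you want long reads, use the same lysis followed by salting out or phenol-chloroform, with wide-bore tips. Once the method works for both extenders, process half of each irreplaceable sample and freeze the rest as a washed pellet. Poor yields can still go into a low-input library.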